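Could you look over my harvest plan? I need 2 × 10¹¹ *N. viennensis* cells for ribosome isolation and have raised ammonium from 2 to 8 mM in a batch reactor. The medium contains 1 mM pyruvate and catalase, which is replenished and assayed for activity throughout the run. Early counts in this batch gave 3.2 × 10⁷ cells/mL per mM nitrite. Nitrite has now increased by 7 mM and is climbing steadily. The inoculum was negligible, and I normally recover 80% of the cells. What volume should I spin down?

You can use the ordinary nitrite calculation. It becomes misleading after an ammonium increase when pyruvate is the culture's only means of removing peroxide. In that case pyruvate can run out, leaving cells oxidizing ammonia without multiplying, and it needs to be supplied at half the ammonium or more. Your medium has active catalase throughout. That enzyme breaks down peroxide independently of pyruvate, so there is no reason to change your recipe or discount the estimate.

1. Multiply your yield by the nitrite formed. At 3.2 × 10⁷ cells/mL per mM, 7 mM corresponds to about 2.2 × 10⁸ cells/mL.
2. Apply your 80% recovery, which leaves about 1.8 × 10⁸ cells in the pellet for each mL processed.
3. Divide your target of 2 × 10¹¹ by that figure. This gives a little over 1.1 L, so take 1.2 L for a modest margin.

Your calibration comes from the same batch under the same conditions, which makes it the right one to use. Go ahead and harvest while the culture is still active.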